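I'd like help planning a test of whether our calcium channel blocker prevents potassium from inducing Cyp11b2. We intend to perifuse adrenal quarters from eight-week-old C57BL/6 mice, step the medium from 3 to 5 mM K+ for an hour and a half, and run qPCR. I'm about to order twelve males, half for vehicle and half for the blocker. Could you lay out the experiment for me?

Change the order to females. Your potassium step roughly doubles Cyp11b2 mRNA in female fragments, but produces no detectable induction in male fragments. With males, you risk flat results in both groups, however good the blocker is.

Begin with a run that contains no inhibitor, using this procedure.

1. Give the mice a potassium-deficient diet, below 0.02% K+, overnight. This is part of a protocol that works, although its necessity hasn't been established.
2. Trim the fat from both adrenals and quarter them, keeping the glands separate. One will be stimulated. The other stays at 3 mM K+ throughout as that mouse's control.
3. Perifuse at 0.15 mL/min with carbogen-gassed medium at 37°C. Allow 30 minutes at 3 mM K+ for equilibration, followed by 60 minutes with vehicle.
4. Switch the stimulated gland to 5 mM K+ for 90 minutes, with vehicle still present.
5. Run qPCR. For each gland, ΔCt is the Cyp11b2 Ct minus the reference gene Ct. Subtract the control gland's ΔCt from the stimulated gland's to get ΔΔCt. That animal's fold change is 2^(−ΔΔCt).

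Look for a shift of about one cycle. If there is no induction, troubleshoot the preparation before spending any compound on it.

Once induction is confirmed, repeat the procedure with three groups: vehicle, your blocker, and 10 nM tacrolimus. Tacrolimus inhibits calcineurin and abolishes the induction, so it shows what inhibition looks like in your hands. Start each treatment at the 60-minute pretreatment and continue it through stimulation. Six mice per group is workable, but set the final number from your pilot's scatter and the smallest inhibition you care about.

If you also want to try males, put them beside females in the pilot and analyze them separately, because pooling unresponsive samples dilutes the effect. For the question you've asked, order females and add the blocker once they have shown a response.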